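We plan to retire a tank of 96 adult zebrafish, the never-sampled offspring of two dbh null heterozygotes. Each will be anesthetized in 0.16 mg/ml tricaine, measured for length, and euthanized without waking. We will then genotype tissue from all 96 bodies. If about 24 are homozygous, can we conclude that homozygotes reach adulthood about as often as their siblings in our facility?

A treatment applied ahead of a head count always makes me look twice, because it can distort the ratio by removing a sensitive class. Adult dbh homozygotes are such a class. They often die after your dose, and sometimes around mating, so ungenotyped fish that are meant to recover should all receive 0.08 mg/ml, which homozygotes survive.

To bias a count, though, a death has to keep an animal out of it. All your fish are being killed and all are being typed, and one that dies early in the bath gives the same genotype.

Go ahead at 0.16 mg/ml. You expect 24 homozygotes with a standard deviation of about four, so the result you describe would support roughly normal survival to adulthood, though it could not exclude a small disadvantage.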